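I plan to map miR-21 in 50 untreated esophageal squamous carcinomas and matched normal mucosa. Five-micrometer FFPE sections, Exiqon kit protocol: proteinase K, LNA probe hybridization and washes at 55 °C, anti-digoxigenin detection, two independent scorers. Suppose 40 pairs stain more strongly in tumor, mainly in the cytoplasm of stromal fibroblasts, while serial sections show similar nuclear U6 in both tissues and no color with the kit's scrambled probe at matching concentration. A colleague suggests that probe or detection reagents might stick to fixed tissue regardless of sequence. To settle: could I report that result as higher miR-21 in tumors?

Yes. I could report higher miR-21 staining in tumor than in matched mucosa in 40 of 50 pairs (80%), located mainly in stromal fibroblasts.

For sequence-independent sticking to explain this, tumor stroma would have to hold LNA probe or antibody better than normal tissue does. It would then also stain with the scrambled probe, which meets the same tissue at the same concentration and goes through the same detection. Those serial sections are blank, so sticking cannot reasonably account for the difference, and neither can endogenous enzyme activity.

Similar nuclear U6 indicates that both tissues retained RNA and were opened up comparably by proteinase K, so the normal mucosa is unlikely to be pale for technical reasons. Cytoplasmic staining concentrated in one cell type also fits a mature microRNA.

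I will present this as a semiquantitative comparison, with the paired scores, a sign or Wilcoxon signed-rank test, agreement between the two scorers and images of both controls. The conclusion will read: "miR-21 was higher in 80% of tumors, predominantly in the cytoplasm of stromal fibroblasts."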